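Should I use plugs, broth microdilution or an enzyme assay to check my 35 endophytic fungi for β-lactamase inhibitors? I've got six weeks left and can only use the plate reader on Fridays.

Use plugs for all 35, then confirm the hits with an enzyme assay on Fridays. Plugs need no reader or extraction, while nitrocefin tests inhibition directly.

1. In weeks 1 and 2, grow the fungi on two media, such as potato dextrose and malt extract agar. Order nitrocefin and enzyme now.

2. In week 3, put 6 mm plugs on a 0.5 McFarland lawn of a β-lactamase producer, such as E. coli ATCC 35218. Use Mueller-Hinton agar with and without ampicillin at about a quarter of the MIC, with sulbactam and sterile agar controls. If the lawn stays even with more ampicillin, add a set at that level, since weak producers may need more than sulbactam does to give a zone. Look for zones that appear or grow with ampicillin.

3. In weeks 4 and 5, extract the positive cultures with methanol (ethyl acetate can miss polar inhibitors), dry, and redissolve in DMSO. Preincubate with enzyme for 10 minutes at pH 7, keeping DMSO at 2% or less, then add 100 µM nitrocefin and follow the rate at 486 nm. Include solvent controls and extract blanks, since pigments interfere.

4. Keep week 6 for repeats.

Microdilution is best saved for measuring the ampicillin MIC shift with your top two or three extracts, and you can read it by eye. If the plugs show nothing, run extracts of all 35 against nitrocefin, which catches weaker producers. Inoculate spare plates at the start so that you won't lose a fortnight regrowing them.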